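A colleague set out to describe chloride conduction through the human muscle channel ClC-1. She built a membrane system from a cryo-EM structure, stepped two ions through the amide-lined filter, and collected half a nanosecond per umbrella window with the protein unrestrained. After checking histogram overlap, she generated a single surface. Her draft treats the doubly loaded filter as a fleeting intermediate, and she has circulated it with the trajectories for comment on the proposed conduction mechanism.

Biasing only the ions and checking overlap is normal practice, but it says nothing about slow protein motions. An outward-facing side chain can govern how its own amide binds chloride. If it rotates only occasionally, a stable two-ion state can appear fleeting. Whether this happens in ClC-1 needs checking directly.

She should trace the filter residues' torsions through every window, especially χ1 of the conserved phenylalanine, and flag infrequent or occupancy-linked changes.

For a flagged torsion, the main revision is to rebuild the surface once per rotamer. Every window in a set needs the same dihedral restraint, just sufficient to prevent crossing, and each set needs separate WHAM analysis. The resulting surfaces are conditional and share no energy zero.

She should then hold the filter at zero, one and two ions and umbrella sample the torsion every 10° with 20 kcal/mol/rad² springs. Dependence on the starting rotamer means incomplete convergence. If one rotamer creates a two-ion minimum, and two ions in turn favor that rotamer, her mechanism needs rewriting.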